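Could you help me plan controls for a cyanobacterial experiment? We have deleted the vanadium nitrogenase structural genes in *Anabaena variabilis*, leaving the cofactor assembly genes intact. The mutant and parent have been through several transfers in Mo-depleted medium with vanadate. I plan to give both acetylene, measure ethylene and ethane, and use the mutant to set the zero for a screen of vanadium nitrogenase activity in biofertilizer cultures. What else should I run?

These gases come from whichever nitrogenase proteins and cofactors the cells manage to combine, and your deletion leaves vanadium cofactor synthesis available. In Mo-depleted *Azotobacter vinelandii* given vanadate, a mutant lacking both alternative enzymes can produce parent-level ethylene with the same ethane fraction, roughly 0.6%. It accumulates NifDK, which plausibly binds FeV-co. The evidence is thin and may not carry over to *Anabaena*, but your mutant cannot be assumed to define zero.

First, set the zero with cell-free vials containing acetylene. Then pilot the mutant with standards reaching the parent's full output, alongside Mo-replete and vanadium-free cultures.

For ethane, inject 500 µL onto Porapak N at 60°C, and verify that you could detect 0.3% of the ethylene signal.

If the mutant is active, confirm complete segregation by PCR and blot both strains for NifDK and Vnf proteins. Measure cellular Mo by ICP-MS, allowing roughly 0.2 nmol ethylene/min per pmol, to see whether carryover could explain it.

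Should the verified mutant release ethane, your screen will need protein evidence before crediting vanadium nitrogenase.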